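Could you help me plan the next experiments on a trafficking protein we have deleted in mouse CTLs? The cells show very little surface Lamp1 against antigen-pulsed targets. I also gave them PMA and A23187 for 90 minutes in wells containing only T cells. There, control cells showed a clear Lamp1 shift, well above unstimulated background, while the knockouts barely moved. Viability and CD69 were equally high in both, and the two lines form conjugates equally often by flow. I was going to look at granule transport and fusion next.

Surface Lamp1 appears when lytic granules fuse with the plasma membrane, and PMA with ionophore can trigger some of this without the TCR. A failed rescue can mislead when the deficit lies in the extra secretion that targets elicit, because that portion still depends on integrins. Your knockouts fail in wells with no targets, where controls respond clearly, and they conjugate normally. Poor target contact cannot explain that, so go ahead with your plan.

First, measure total Lamp1 and granzyme B in permeabilised cells to confirm that the marker and cargo are present. Next, stain conjugates for the centrosome and granules, and measure the distance of each from the synapse. Granules that remain dispersed suggest a transport defect. If they arrive, follow labelled granules by live TIRF microscopy. Failure to dwell at the membrane suggests docking, while dwelling without release suggests priming or fusion. Finally, re-express the protein to confirm specificity.

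Experience with drug-only stimulation differs among labs, so keep checking that controls rise above background in each batch.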